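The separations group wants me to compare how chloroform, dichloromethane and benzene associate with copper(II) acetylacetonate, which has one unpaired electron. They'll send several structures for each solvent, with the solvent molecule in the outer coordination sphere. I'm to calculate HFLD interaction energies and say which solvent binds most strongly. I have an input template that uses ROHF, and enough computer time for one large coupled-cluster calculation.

My template makes two decisions at once. Dispersion has to come from a restricted determinant, but I am free to choose the Hartree–Fock energy, and that is where references mainly differ. I'll start with unrestricted (UHF) energies, form the counterpoise-corrected difference between the adduct and its two fragments, and add dispersion from quasi-restricted orbitals (QROs).

I can't promise that this wins for copper. UHF is better for halobenzene radical cation–water complexes and level on average for small radicals and carbenes, but its advantage isn't established for transition metals.

I'll therefore read ⟨S²⟩ for each adduct and the copper complex alone. If it exceeds 0.75 by more than 0.2, a loose warning level, I'll get ROHF and QRO totals too. Strong contamination can leave UHF worst, though that rests on little.

A clean value won't settle the matter, so my one big job will be converged DLPNO-CCSD(T) on a dichloromethane adduct, compared with all three totals. I'll rank the solvents with UHF if it holds up, or with a restricted reference if that is clearly closer. If none does, I'll request time for full DLPNO-CCSD(T).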